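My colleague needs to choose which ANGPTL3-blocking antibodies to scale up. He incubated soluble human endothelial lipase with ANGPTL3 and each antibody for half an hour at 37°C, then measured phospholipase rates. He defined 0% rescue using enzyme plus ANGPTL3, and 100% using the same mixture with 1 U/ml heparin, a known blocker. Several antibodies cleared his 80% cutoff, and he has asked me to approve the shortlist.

The shortlist should wait, because the 100% reference is probably too low. Heparin does block ANGPTL3, but it can also accelerate the lipase's spontaneous inactivation. After half an hour, expect a fully protected heparin well to have only about 60% of the activity of untreated enzyme. The antibody wells bear no such penalty, so their scores are inflated. Their rank order survives, but weak blockers may pass the cutoff.

He should rerun the plate with enzyme alone as the upper reference, matching incubation time and harvest carryover. Using blank-subtracted rates, percent rescue is 100 × (A − I)/(E − I), where A is enzyme with ANGPTL3 and antibody, I is enzyme with ANGPTL3, and E is enzyme alone.

If he keeps the heparin control, it needs its own partner containing only enzyme and heparin, warmed equally long. Agreement between those two shows full blockade. The destabilization is not widely documented, so he should also compare that partner with E before and after incubation. We can then choose antibodies from the corrected scores.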